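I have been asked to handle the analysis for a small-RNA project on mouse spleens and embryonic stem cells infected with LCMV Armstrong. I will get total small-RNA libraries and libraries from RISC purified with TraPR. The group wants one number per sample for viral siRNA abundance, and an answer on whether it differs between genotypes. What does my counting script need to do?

I must flag reads starting at a segment terminus with a non-templated 5′ G, keeping the termini and allowing soft-clipping. Such reads create a 20-nt peak in spleen. In stem-cell TraPR libraries, 21-nt terminal reads enter the siRNA window and may inflate my number. I can't just delete them, since whether they are breakdown or Dicer products is unsettled. I'll compare 21–23-nt counts, length peaks and phasing with and without them in each replicate. If a conclusion changes, I'll report both counts. Otherwise, the group gets the ordinary count.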